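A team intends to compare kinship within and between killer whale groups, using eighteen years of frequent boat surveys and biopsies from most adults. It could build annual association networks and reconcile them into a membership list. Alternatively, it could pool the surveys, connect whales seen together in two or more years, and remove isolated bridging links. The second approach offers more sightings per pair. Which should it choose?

The deciding difference is whether the order of events survives. When connections are only ever added, lifelong partners, recent arrivals and intermittent companions can all receive the same label.

Pooling of this kind can combine merging sperm whale units, and the team should suspect it here. Two killer whale matrilines that increasingly travel together would acquire many connections, so pruning isolated ones would leave them joined. Relatedness within the supposed group would probably understate that within either original one.

The annual approach is better, because it tests this possibility before membership is fixed. For each well-sampled year, calculate half-weight indices and modularity, with about 0.3 as a rough guide to subdivision. Track the subsets' days together. Treat irregular reunions as one group containing modules, but where separation turns into sustained company, preserve both original groups and date their merger.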